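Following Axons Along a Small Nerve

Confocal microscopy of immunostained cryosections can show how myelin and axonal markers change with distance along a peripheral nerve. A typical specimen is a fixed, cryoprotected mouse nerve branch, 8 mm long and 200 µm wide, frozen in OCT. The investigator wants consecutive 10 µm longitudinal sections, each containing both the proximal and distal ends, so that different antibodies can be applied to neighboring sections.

A nerve this slender tolerates almost no slope. If it froze just 1° off level, one end lies 140 µm deeper than the other, and twenty possible end-to-end sections shrink to six. Aligning the block face leaves this internal slope untouched.

The remedy is to let the blade make the surface on which the nerve will lie. Freeze OCT on the chuck, plane it flat, lock the head and mark the chuck's orientation. Keeping the nerve cold, pare away its old medium and rest its entire length on the planed surface. Cover it with chilled OCT and freeze immediately, keeping the base solid. Back the head off, remount at the mark, allow the temperature to settle and save sections from first contact. Both ends should emerge almost together.

The geometry holds whatever instrument reads the slide, but preservation of a given antigen is not assured. Stain a re-embedded spare beside a conventionally mounted one first. For cross sections or thick nerve trunks, the extra handling offers little.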